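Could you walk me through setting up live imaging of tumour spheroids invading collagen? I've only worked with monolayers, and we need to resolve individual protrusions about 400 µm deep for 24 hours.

I'd use a two-photon microscope with a 20x or 25x water objective, NA around 1.0 and working distance of at least 1 mm. Label cells with LifeAct-GFP or membrane GFP, excited near 920 nm. Mixing one labelled cell with four unlabelled makes protrusions easier to distinguish.

Grow spheroids from 1,000 cells for two to three days in low-attachment round-bottom wells. Neutralize rat tail collagen on ice to 2 mg/mL, set a thin layer in a glass-bottom dish, then add spheroids in more collagen. The base stops cells escaping along the glass, but counts towards your depth on an inverted stand. Allow 45 minutes at 37°C before adding phenol red-free medium.

Equilibrate on the stage for an hour at 37°C with humidified 5% CO2. Start with 0.3 to 0.4 µm pixels, 2 µm steps and a 100 to 150 µm stack every 15 minutes, or every 2 minutes briefly for protrusion dynamics. Immersion water evaporates overnight, so use a dispenser or water-matched immersion fluid. Run a pilot against unimaged spheroids to check for light damage.

Light sheet is gentler if you can accommodate the mounting. With only a confocal, use a far-red label and aim for depths under 200 µm. Either way, image the spheroid's near side and flanks, since its core obscures everything behind it. If you try index matching with iodixanol for more depth, add it only after the collagen has set, because it can block fibril formation, and check that the gel holds and invasion is unchanged over 24 hours.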